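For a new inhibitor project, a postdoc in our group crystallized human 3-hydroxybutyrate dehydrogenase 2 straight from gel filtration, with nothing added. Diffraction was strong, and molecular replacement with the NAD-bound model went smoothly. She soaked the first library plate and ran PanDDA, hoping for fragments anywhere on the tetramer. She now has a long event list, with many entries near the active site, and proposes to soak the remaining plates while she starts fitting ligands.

A PanDDA event means only that one crystal's density differs locally from the average. It points reliably to a ligand only where the unbound protein looks the same each time. With NAD absent, the loops around its site may wander, producing long lists of false events despite strong diffraction and an unchanged fold.

She should hold the remaining plates and see whether the events fall on loops with weak density or high B-factors. If those loops are better ordered in the NAD complex, or the answer is unclear, she should grow new crystals with saturating NAD. Adding 5 mM to the protein is a sensible start, with no substrate or inhibitor. This gives up one pocket likely to yield unselective compounds and leaves the rest of the tetramer open.

Support for the switch is limited, so she should verify it. Cofactor density should survive a mock soak, with NAD added to the soak if needed. About 40 solvent-only crystals and a few fragment soaks will then show whether loop events persist.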